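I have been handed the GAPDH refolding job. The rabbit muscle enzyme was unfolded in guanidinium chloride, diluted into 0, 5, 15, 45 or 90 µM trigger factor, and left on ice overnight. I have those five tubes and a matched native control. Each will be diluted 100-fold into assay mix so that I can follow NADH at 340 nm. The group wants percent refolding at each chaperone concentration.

What will actually be in my cuvette? The top sample brings along 0.9 µM trigger factor, enough to bind about three quarters of the monomers if Kd is 0.3 µM. Those subunits may be almost folded, but they are inactive until they assemble, and rebinding delays that. Initial rates would therefore miss more of the yield with every step up my series.

So recording time matters most. I will run the 90 µM tube first, reading every 15 seconds for a provisional 30–60 minutes, until the slope stops rising. Ten minutes could easily be too short. Every cuvette needs ample substrate and the same amount of enzyme.

Then I will slide a window along each trace and fit its own steepest sustained straight stretch. My yield is 100 × (sample slope − blank slope)/(steepest native slope − blank slope). I will list lags separately, and mark a yield as a lower bound if substrate runs low first.

If yield still drops at 90 µM, I should report that, since delayed assembly may not explain the whole decline.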